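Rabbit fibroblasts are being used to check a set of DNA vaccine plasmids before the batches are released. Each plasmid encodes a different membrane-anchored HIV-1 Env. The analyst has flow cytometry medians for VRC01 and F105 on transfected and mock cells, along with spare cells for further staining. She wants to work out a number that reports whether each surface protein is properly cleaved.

Mock-subtracted fluorescence is roughly proportional to Env abundance times binding per molecule. Dividing VRC01 by F105 cancels abundance, but shielding their shared CD4 binding site can push both toward zero, leaving noise despite efficient cleavage and VRC01 neutralization. The denominator must therefore bind elsewhere, largely independently of cleavage, as 2G12 or PGT121 does. Calling its corrected signal M, calculate PGT151/M and F105/M separately, treating other non-neutralizers likewise. A high first value with low remaining values, against cleaved and uncleaved controls, suggests cleavage. Validation is limited, so check surface gp120 versus gp160 by blot.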